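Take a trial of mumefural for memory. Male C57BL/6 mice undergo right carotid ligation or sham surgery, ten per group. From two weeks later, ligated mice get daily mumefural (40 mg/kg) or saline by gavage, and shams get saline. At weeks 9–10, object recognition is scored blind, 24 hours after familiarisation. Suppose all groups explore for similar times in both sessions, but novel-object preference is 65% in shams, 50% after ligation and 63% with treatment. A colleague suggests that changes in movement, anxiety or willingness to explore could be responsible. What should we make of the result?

We should ask how those changes would produce these scores. A sluggish, anxious or unmotivated mouse would be expected to spend less time at the objects, learning less during familiarisation and giving a noisier score at test. Yet exploration was similar across groups in both sessions, so the mice had comparable opportunities to learn and were equally willing to approach. Preference is also a proportion of each animal's own exploration, which largely removes differences in general activity. We would need a selective aversion to novelty, caused by ligation and reversed by the drug, that left even the first encounter with unfamiliar objects unaffected. Nothing here points to that. Saline gavage matches the handling, and blind scoring guards against observer bias.

We can therefore read the scores as memory. Ligated mice perform at chance, while treated mice recover 13 of the 15 percentage points lost. Provided the differences hold against the variation among the ten mice per group, we conclude that ligation impaired 24-hour object recognition and that mumefural brought it back close to the sham level.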